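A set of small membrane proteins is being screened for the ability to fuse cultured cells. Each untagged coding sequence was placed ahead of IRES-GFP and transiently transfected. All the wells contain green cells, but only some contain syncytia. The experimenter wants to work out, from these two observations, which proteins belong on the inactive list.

Retest every negative as an untagged open reading frame alone on its transcript, beside empty vector and a known fusogen, and make the call from that plasmid.

This follows from how the signals arise. Syncytia appear only when enough fusogen accumulates, and weak proteins have little margin. GFP is translated independently, so green cells cannot show that this threshold was reached. If the cassette lowers upstream expression, a functional protein therefore looks inactive. That mechanism is unproven, but the retest checks for the effect directly. Postpone tagging, which can itself impair fusion.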